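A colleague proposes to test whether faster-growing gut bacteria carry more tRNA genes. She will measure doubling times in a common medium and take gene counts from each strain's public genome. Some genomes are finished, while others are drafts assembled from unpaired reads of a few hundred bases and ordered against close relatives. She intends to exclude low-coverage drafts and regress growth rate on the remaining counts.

The coverage filter is not enough. Comparable E. coli drafts lack about half their tRNA genes even when deeply sequenced, mostly at contig breaks in tRNA clusters and rRNA operons. Similar undercounting here could create or hide her trend.

For each draft, she should run a single predictor, identically configured, on the finished relative, all contigs and the ordered sequence, then compare by locus and check apparent deletions against raw reads. No blanket correction should be applied across species. Restrict the regression to finished genomes and drafts whose loci are accounted for.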